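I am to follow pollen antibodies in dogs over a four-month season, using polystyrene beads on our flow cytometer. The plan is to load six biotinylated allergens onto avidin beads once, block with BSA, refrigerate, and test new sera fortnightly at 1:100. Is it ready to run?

One protein preparation has to behave identically after very different waits. Yet molecules go on changing until something stops them. Worm RNA fragments during slow, warm lysis, probably because nucleases are still working, although the yield looks normal.

My bead counts could likewise look normal while the allergens alter, and I would blame the season. On magnetic Luminex beads, weeks at 4°C can raise or lower signals, especially with biotinylated antigens, probably through protein instability. Those beads tolerate one freeze-thaw in ordinary storage buffer, but both points need checking for mine.

I'll freeze single-run aliquots at −80°C straight after blocking. After 24 hours, thawed and refrigerated beads should give overlapping triplicate serum titrations. Any allergen that fails gets coupled fresh in small batches. For the others, I'll thaw each aliquot once and chart freshly thawed control serum on every run.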